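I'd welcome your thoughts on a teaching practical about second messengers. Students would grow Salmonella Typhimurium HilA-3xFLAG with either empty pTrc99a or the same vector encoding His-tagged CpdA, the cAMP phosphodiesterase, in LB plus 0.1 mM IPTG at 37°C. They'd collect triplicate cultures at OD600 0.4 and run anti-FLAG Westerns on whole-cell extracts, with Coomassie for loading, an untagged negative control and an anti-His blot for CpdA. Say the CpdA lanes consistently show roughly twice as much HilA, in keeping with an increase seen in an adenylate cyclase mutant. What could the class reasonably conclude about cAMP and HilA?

CpdA hydrolyses cAMP to AMP, so inducing it lowers cAMP, while an adenylate cyclase mutant lacks cAMP because it cannot make it. Could protein burden or another CpdA substrate explain the extra HilA instead? The empty vector alone cannot exclude that, but the mutant has no excess CpdA and shifts HilA the same way. A side effect would have to mimic that result by coincidence, so reduced cAMP is much the simpler explanation.

The class can reasonably conclude that cAMP lowers HilA protein levels in exponentially growing Salmonella in LB, with its depletion by CpdA roughly doubling HilA. The blots establish the direction of regulation, leaving its mechanism as a good discussion topic.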